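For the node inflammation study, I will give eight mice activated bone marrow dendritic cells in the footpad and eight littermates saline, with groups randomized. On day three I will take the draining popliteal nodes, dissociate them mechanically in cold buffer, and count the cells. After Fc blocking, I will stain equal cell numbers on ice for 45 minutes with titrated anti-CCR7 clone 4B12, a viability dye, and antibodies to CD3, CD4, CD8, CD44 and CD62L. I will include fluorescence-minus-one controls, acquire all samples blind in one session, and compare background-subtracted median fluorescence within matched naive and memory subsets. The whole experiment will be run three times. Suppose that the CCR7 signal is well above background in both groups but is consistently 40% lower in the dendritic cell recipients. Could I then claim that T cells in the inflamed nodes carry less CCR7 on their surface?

A consistent 40% difference across three randomized, blinded experiments is unlikely to be chance or instrument drift. Comparing matched subsets largely removes the effect of a changed mixture of naive and memory cells, while the viability dye and CD3 gate exclude dead cells and the injected dendritic cells. Staining with 4B12 is generally weaker on ice than at 37 °C, but my signal is well above background. Equal cell numbers and titrated antibody make unequal depletion of the reagent unlikely.

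What I have measured, though, is antibody binding, and the receptors come from tissue containing their own ligands. Activated dendritic cells make CCL19, and inflammation also alters stromal chemokine production, so receptor occupancy could differ between my groups. CCL19 binds at around nanomolar concentrations, which are plausible locally within a node. Dissociation into buffer dilutes the free chemokine, but cold slows the release of what is already bound. I cannot assume that 45 minutes on ice clears it.

Labs have had mixed results on whether bound chemokine hinders 4B12, but if it does, the consequence could be as large as my whole effect. With identical receptor numbers, a fall in the unoccupied fraction from 80% to 48% would give exactly 40% less signal. It would recur in every experiment, and fluorescence-minus-one controls would not reveal it. CCL19 also drives real internalization, so a true loss is entirely plausible, but nothing in this design separates the two. Warming the cells would not settle the matter, because receptors would recycle to the surface as the ligand came off.

I can test for interference directly by incubating control node cells on ice, where trafficking is arrested, with or without saturating CCL19, then staining as usual. A brief cold acid wash beforehand would free already occupied sites in both aliquots. Unchanged staining would make masking unlikely, while a drop would show that the assay responds to occupancy.

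For now I would report 40% lower surface anti-CCR7 staining. I think real receptor loss is the likelier explanation, but I would claim it only after that ligand control came back clean.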